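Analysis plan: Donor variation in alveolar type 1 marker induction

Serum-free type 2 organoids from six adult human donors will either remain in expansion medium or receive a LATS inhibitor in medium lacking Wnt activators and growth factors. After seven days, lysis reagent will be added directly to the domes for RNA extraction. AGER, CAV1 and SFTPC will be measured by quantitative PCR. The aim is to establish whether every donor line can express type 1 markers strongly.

We will retain the withdrawal protocol. Its tendency to leave adult organoids unhealthy and resistant to dissociation becomes a problem when living single cells must be collected, in which case LATS inhibition in complete medium is preferable. Here, RNA comes from domes lysed in place and strong marker expression is the objective, so that concern does not apply. After checking RNA quality and reference gene stability, we will calculate ΔΔCt against each donor's expansion control and report fold changes as 2^(−ΔΔCt), showing donors individually. Conclusions will be limited to marker expression.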